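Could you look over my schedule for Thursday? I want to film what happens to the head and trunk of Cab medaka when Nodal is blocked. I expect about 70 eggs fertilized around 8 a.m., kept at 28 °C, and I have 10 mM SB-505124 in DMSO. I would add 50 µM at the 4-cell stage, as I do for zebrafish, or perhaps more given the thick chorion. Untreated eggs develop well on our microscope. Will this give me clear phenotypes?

Move the drug addition to the blastula stage, around 2–4 p.m. for your eggs. Medaka treated earlier have been reported to fall apart, so your morning dose risks the whole treated group. Confirm stages 10–11 by eye, set stragglers aside and finish before gastrulation.

Until then, keep the separated eggs in plain embryo medium with their chorions on. The chorion is no reason to raise the dose, and 7.5 µM is enough. For 12 mL of treatment medium, use 9 µL of your stock. Leave the embryos in it, and give siblings matching DMSO.

Take frames at 5-minute intervals from about 4 p.m. Thursday to 5 a.m. Saturday, holding 28 °C. By late segmentation you should see whole embryos with missing somites, badly disrupted central nervous systems and often a single eye.

Tally any disintegration separately, since its frequency is not documented and these conditions rest on one laboratory's experience. If it affects only treated wells, recheck your staging. If defects are merely weak, adjust the dose without starting earlier.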